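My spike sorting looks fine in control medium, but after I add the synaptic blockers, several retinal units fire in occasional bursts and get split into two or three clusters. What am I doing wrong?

Probably nothing. Spikes shrink and broaden during a burst because sodium channels don't fully recover between them, so the sorter assigns the later ones to separate clusters. Blockers can expose this by changing the firing pattern.

Check the cross-correlograms and plot amplitude against the preceding interspike interval. In a split unit, the smaller cluster follows the larger by roughly 3 to 20 ms, rarely fires alone, and has the same footprint across electrodes. Merge these, provided the combined unit keeps a clean refractory period, ideally with under 0.5% of intervals below 1.5 ms.

If one cluster instead replaces another around the solution change, the tissue may have shifted. Match flow and temperature between solutions, and confirm the footprints agree before merging. If merging fills the refractory gap, or the footprints are distinct, you probably have neighbouring cells bursting together, so keep them separate.

Next time, record continuously through wash-in and sort both conditions together, leaving the final merges until manual curation. If your sorter allows it, let templates match spikes down to about half their usual amplitude. Repeating a control stimulus after washout helps confirm identity.

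Label anything still ambiguous as multiunit activity, and report how many units you exclude, since dropping the bursting cells can bias the apparent drug effect.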